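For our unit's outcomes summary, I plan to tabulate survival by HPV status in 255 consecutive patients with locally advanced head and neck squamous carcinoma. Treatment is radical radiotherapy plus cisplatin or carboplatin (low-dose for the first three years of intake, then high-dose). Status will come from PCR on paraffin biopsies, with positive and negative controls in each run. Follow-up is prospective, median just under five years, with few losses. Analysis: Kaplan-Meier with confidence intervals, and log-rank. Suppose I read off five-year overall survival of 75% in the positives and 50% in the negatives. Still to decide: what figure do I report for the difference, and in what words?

I first ask whether the methods suit this material. Kaplan-Meier needs censoring largely unrelated to prognosis, and prospective follow-up with few losses is reassuring. With median follow-up near five years, a useful number should remain at risk. PCR needs amplifiable DNA, and paraffin material is fragmented, but short-amplicon assays generally cope. Missed positives or incidental viral DNA would tend to narrow the gap.

Could age, stage, subsite or the chemotherapy change explain it? HPV-positive patients are often younger, smoke less and have oropharyngeal tumours, so case mix may contribute. Treatment period would need both a strong imbalance and a very large survival effect to generate 25 points, which I think unlikely. In any case, this summary describes how the groups fared, and adjustment is needed only to claim an independent effect.

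I would report: "Estimated five-year overall survival was 75% in HPV DNA-positive and 50% in HPV DNA-negative patients, an unadjusted absolute difference of 25 percentage points." I would add group sizes, numbers at risk, the log-rank result and a 95% interval for the difference, calculated as 1.96 times the square root of the summed squared standard errors on either side. I would describe HPV positivity as associated with better survival, and avoid "25% better".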